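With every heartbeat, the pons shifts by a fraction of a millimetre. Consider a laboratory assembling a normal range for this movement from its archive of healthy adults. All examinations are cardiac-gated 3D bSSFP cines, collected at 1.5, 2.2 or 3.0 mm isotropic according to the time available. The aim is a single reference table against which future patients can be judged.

Build the table from the 1.5 mm examinations, and image future patients at that resolution. Intuition says that the other scans would merely give muted values, yet in phase-based optical flow, voxels larger than approximately 1.8 mm can exaggerate motion. Including them could raise the upper limit of normal and hide disease.

The calculation shows why blur offers no guarantee of smaller numbers. Each frame passes through a complex steerable pyramid, yielding amplitude A and phase φ. Displacement u minimizes Σ W·A²(∇φ·u − Δφ)², where Δφ is the phase change at cardiac harmonics and W is a Gaussian window, initially with σ = 6 mm. In effect, a temporal change is divided by a spatial gradient, and blurring need not reduce that ratio. Varying brightness where pons and cisternal fluid share a voxel may even add to it.

A common matrix and equal physical smoothing are necessary but do not remove the bias. Its mechanism is unconfirmed and its size uncalibrated. Admit a coarser protocol only after same-person scans agree with 1.5 mm to within scan-rescan variability.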